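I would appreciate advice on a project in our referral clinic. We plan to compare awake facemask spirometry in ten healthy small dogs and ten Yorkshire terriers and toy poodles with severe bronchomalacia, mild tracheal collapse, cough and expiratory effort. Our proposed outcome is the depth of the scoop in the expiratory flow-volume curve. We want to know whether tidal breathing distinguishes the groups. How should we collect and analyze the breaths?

Change the outcome, because scoop depth will not separate these groups. Affected dogs breathe out quickly and then linger at low flow for roughly three quarters of expiration. Little air leaves during that stretch, so the curve is neither scooped nor flattened, although the ratio of peak expiratory to peak inspiratory flow rises.

Acclimate each dog for several minutes in a quiet room, with a snug mask and its head neutral. Record 5–10 repeatable, artifact-free breaths at 200 Hz on a calibrated, size-matched pneumotachograph. For a doubtful tail, reseat the mask, re-zero and repeat.

On the flow-time trace, measure from the point where flow falls below 25% of its expiratory peak to the end of expiration, and divide by total expiratory time. Next, integrate flow so that volume runs from tidal volume down to zero. Express the area under that volume-time curve as a percentage of tidal volume multiplied by expiratory time.

Define your groups by bronchoscopy and make these two indices your main outcomes, expecting a higher fraction and a smaller area in the affected dogs.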